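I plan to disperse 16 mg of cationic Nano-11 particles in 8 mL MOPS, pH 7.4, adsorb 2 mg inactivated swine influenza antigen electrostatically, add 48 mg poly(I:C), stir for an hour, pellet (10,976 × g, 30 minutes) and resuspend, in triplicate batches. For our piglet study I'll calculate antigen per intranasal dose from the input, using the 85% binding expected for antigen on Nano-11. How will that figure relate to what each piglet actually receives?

The 85% figure describes antigen binding to Nano-11 without a competitor, and poly(I:C) is a dense polyanion that binds the same positive charges. A small addition would matter little, but you are adding 24 times the antigen mass and three times the particle mass. That is roughly 140 µmol of phosphate, against perhaps a few tens of micromoles of cationic groups at most.

Adsorbing the antigen first helps, and multivalent contacts may hold some in place, but an hour with that excess gives ample opportunity for displacement. Much of the released antigen would leave with the supernatant, although intact virions may partly sediment. Triplicate batches would all share the loss.

Measure antigen in the supernatant and resuspended pellet with an antigen-specific assay, including spiked standards and a particle-free spin control. Then dose from the measured content, or reduce the poly(I:C) and recheck.

Your calculated figure will probably overstate what each piglet receives, possibly by a lot, and only that measurement can tell you how much.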